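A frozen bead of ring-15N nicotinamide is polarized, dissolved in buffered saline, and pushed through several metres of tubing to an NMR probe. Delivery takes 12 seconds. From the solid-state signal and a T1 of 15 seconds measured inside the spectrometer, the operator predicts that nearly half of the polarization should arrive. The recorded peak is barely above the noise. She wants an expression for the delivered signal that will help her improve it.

Each moment dt removes a fraction dt/T1, so survival equals exp(−∫dt/T1), with T1 evaluated at the local field. In neutral solution, the low-field value is roughly 2.5 seconds, which leaves about 1% after 12 seconds. To shrink the integral, deliver in ordinary water at pH 12–13, where T1 reaches tens of seconds without a protective additive or guiding magnet. The gain continues well past the pKa of 3.35. D2O leaves the neutral loss uncured and worsens lifetime and polarization in base. The low-field estimate is indirect and reports conflict, so measure delivered signal against pH yourself.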